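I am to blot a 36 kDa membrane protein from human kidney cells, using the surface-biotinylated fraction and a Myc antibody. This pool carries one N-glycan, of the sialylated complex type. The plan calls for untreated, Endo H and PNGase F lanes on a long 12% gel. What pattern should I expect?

I will be predicting positions from what each enzyme removes, and a gel reports more than mass. A tiny remnant can shift a band, probably by altering shape or detergent binding. With a small, singly glycosylated membrane protein, the one GlcNAc left by Endo H can keep its product visibly above the PNGase F product. Should I allow for a close pair near the bottom?

That requires Endo H to cut, and it does not cut complex glycans. Mine is complex, so no single-sugar form will be made and there is no fine spacing to interpret. PNGase F does remove mammalian complex glycans.

I will therefore write down the ordinary prediction of two heights, with untreated and Endo H level and PNGase F clearly beneath them. I can denature, digest and run the three lanes as planned.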